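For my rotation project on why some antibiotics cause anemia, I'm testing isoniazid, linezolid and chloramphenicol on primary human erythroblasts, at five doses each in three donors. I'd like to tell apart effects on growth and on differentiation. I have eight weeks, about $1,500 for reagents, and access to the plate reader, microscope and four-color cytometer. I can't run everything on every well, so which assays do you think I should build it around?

I'd build it around flow with counting beads for growth and cytospins for stage. All three drugs can cause sideroblastic anemia, and disturbed heme and iron handling may lower both CD71 and CD49d in immature cells, so check flow staging against morphology for each drug.

1. Treat from day 7 in duplicate, with matched vehicles, renewing drug at each feed. Reasonable threefold series would top out near 1 mM isoniazid, 100 µM linezolid and 100 µM chloramphenicol.
2. On days 11 and 14, stain every condition for CD235a, CD49d, CD71 and viability. Record split factors to calculate cumulative expansion.
3. On both days, make cytospins from vehicle and one partly inhibitory dose per drug. Score May-Grünwald-Giemsa slides blind for size and nuclear condensation, favoring morphology if flow disagrees. Stain spares with Prussian blue for ring sideroblasts.
4. At those doses, measure hemoglobin per cell with Drabkin's reagent at 540 nm, particularly for isoniazid, which interferes with vitamin B6 and heme synthesis.
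5. On day 18, measure enucleation with CD235a, viability dye and Hoechst, or SYTO 16 if you lack a suitable laser.

Fewer cells with normal staging indicates a growth effect, while altered morphology and enucleation at doses that spare counts indicates a differentiation effect. Skip MTT and ATP assays, because linezolid and chloramphenicol inhibit mitochondrial translation and can change signal per cell.

Assuming cells and medium are covered, allow about $900 for antibodies, $350 for beads and dyes, and the rest for stains. Pilot one donor for three weeks, titrating antibodies, then run the other two together, leaving two weeks spare.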